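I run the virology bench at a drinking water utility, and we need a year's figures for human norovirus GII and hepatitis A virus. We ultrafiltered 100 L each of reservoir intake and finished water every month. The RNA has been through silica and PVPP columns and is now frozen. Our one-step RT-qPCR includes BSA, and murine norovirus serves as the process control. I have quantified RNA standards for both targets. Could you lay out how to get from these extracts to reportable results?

The main change is to supplement your BSA with T4 gene 32 protein (gp32). Ultrafiltration enriches humic substances, and what escapes the columns can cause low counts or false negatives. BSA may restore a cycle or less. By binding single-stranded nucleic acids, gp32 probably assists reverse transcription, and it can restore five cycles or more.

1. Prepare a bulk mix giving 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA in the final reaction. Each 25 µL reaction takes 0.0625 µL of 10 mg/mL gp32, 0.5 µL of 20 mg/mL BSA, and 5 µL of template. Run standards in this mix too.

2. Do not swap in betaine or GC-rich enhancers, which can make RNA reactions fail.

3. Verify the benefit yourself, since the evidence is narrow, the concentrations are unoptimized, and results differ between laboratories. Clean extracts or inhibitor-tolerant kits may gain less. Spike target RNA into your most inhibitory extracts and into clean water. On one plate, compare no additive, BSA, gp32, and both, at least in triplicate.

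4. Calculate ΔCt as extract Ct minus water Ct, using unspiked wells to account for native target. Suppression is about (1 + E)^ΔCt, where E is fractional amplification efficiency. At E = 1, a five-cycle delay means a 32-fold underestimate. Adopt the formulation with the fewest failures and smallest ΔCt.

5. Check every sample with each target's own spike and assay. Include the finished water, because clear samples can remain inhibited even with both proteins. Murine norovirus can be much less affected than human norovirus, so it cannot clear a sample for you.

6. Where ΔCt exceeds about two, dilute or purify further and retest. Tenfold dilution costs about 3.3 cycles, which is why the additives come first.

7. Quantify the samples that pass, correcting for any dilution. Report negatives that remain inhibited as inconclusive.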